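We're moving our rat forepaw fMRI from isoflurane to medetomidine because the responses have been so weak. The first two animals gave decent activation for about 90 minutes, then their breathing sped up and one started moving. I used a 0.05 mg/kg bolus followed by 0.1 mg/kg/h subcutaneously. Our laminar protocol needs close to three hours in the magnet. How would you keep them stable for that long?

I'd keep your bolus and starting rate, then step the infusion up before they lighten. Sedation often wears off on a constant medetomidine infusion, and faster breathing followed by movement at 90 minutes fits that well.

1. Induce and set up under isoflurane, give the 0.05 mg/kg bolus, and start 0.1 mg/kg/h about 15 minutes later as you taper the gas off. These doses are for racemic medetomidine, so halve them for dexmedetomidine.
2. Raise the rate to 0.3 mg/kg/h after about 60 to 75 minutes of infusion. Tripling it is an established way to extend sessions, and subcutaneous delivery needs a head start.
3. Use a tail vein cannula if you can, since absorption is more predictable and adjustments act sooner. Either way, prime the line and check that the pump delivers properly through its full length.
4. Do shimming and anatomicals during the 30 minutes or so of isoflurane washout. Then interleave your conditions and repeat a short reference forepaw run every half hour, so that changing sedation doesn't masquerade as a laminar effect.
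5. Hold temperature at 37 °C, give oxygen-enriched air, and monitor breathing, pulse and saturation. A slow pulse is expected, but a sustained rise in pulse or breathing is your early warning. Keep isoflurane connected for rescue, and stop scanning if an animal moves.
6. Reverse with atipamezole, about 0.25 mg/kg subcutaneously, and give warm saline because medetomidine causes marked diuresis.

If they still lighten, stay at 0.1 mg/kg/h and add 0.3 to 0.5% isoflurane throughout. That usually gives several stable hours at some cost in response size, and is also the better choice if you need one unchanging regimen. For terminal experiments, alpha-chloralose with ventilation gives strong responses.

Clear the changes with your vet and animal protocol, then try one rat for the full duration on the bench, with forepaw stimulation, before booking the magnet.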